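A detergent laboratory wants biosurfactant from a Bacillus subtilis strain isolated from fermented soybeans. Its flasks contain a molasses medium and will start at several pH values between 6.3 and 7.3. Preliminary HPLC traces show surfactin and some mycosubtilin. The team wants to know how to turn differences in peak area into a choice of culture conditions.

Choosing each buffer by pKa confounds two effects. Write titer as T = P(pH, time) × B, where B represents the buffer's influence. Dividing two titers isolates P only when B cancels. For mycosubtilin, B with 100 mM MES can be roughly one-sixth of that with MOPS. Hence use 100 mM MOPS throughout, accepting somewhat looser pH. Because P can rise late for surfactin and fall for mycosubtilin, sample twice daily for 72 hours or longer. B is uncertain for this strain in molasses, so compare both buffers at pH 6.5.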